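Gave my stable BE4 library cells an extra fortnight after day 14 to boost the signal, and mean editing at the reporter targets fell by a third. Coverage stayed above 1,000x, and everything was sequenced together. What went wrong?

Most likely, cells with little or no active editor outgrew the rest. Edits are permanent, but with stable BE4 the edited fraction can fall and replicates diverge from about three weeks. Sustained expression probably costs fitness, though that cause isn't proven, and editing has often largely plateaued by day 14. Cells that silenced it early, or never expressed much, then dilute the edited ones. High coverage doesn't protect against that selection.

Two other possibilities are worth checking in your existing reads. Guides that also hit endogenous sites can deplete their edited cells, in which case the loss will be concentrated in particular guides that you can exclude. Alternatively, accumulating indels or multiple substitutions may make reads fail your filters. Compare discarded fractions between timepoints, and relax the target matching if they rose.

The quickest test is to plot day 28 against day 14 editing for each construct. A broad drop, including guides with no genomic target, points to overgrowth, especially if replicates also agree less. Confirm with Cas9 staining or the editor's fluorescent marker, if it has one, against an early frozen vial.

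Use day 14 as your result, since including day 28 would lower your estimates and add noise. Next time, harvest at days 10, 14 and 17, with earlier and later samples to confirm the plateau in your cells. Pool reads within each replicate across the days where editing is near its peak and replicates agree. Maintain selection for the editor, ideally with a marker on the same transcript. If you need more signal, sort for editor expression before adding the library. Should expression still fade, switch to an inducible editor or deliver a pulse of editor mRNA and harvest three to five days later.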